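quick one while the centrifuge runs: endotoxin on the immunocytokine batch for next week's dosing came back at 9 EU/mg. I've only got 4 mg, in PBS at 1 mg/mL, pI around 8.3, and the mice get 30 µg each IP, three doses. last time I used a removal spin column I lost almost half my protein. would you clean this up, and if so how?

I'd use it as is for a routine efficacy study. Each dose carries 0.27 EU, or roughly 14 EU/kg in a 20 g mouse. That exceeds the 5 EU/kg human limit, but mice are far less sensitive, and it's unlikely to affect your result. Check that your control protein has a similarly low level.

I'd clean it only if your facility requires it, you're measuring subtle innate responses, or the model is sensitized to LPS (an IL-12 payload would make me more cautious). In that case, use anion exchange in flow-through mode, which suits your pI:

1. Pilot with 0.3 mg, exchanged into endotoxin-free 20 mM Tris or HEPES, pH 7.2, with 50 to 75 mM NaCl.
2. Pass it through a small Q membrane, sanitized with NaOH as the manufacturer allows and then equilibrated. Endotoxin should bind while your protein passes through.
3. Chase with buffer, collecting small fractions to limit dilution.
4. Check A280 and endotoxin, and process the rest only if recovery is above about 80%.
5. Return it to PBS, filter through a small low-binding membrane, and recheck endotoxin and potency.

You need just 90 µg per mouse, so process only what the study requires plus a margin, and keep the remainder untouched.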